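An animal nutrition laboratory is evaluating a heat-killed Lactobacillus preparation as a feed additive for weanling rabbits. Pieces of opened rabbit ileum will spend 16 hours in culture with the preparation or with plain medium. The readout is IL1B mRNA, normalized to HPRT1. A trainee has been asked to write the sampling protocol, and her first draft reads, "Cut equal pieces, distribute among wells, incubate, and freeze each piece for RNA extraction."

**Question 1. How could this draft make an active additive look inactive?**

It samples only what forceps can pick up. Cultured ileum can release its villi into the medium, and their epithelial and immune cells may account for the whole measurable response. The stripped wall still provides abundant RNA and HPRT1, so nothing would look wrong. Extracting everything together is also inadequate. If villi hold a fraction w of baseline IL1B transcripts and they alone rise F-fold, the mixture rises about 1 + w(F − 1). A hypothetical fourfold induction with w = 0.1 would read as 1.3-fold.

**Question 2. What should the protocol say instead?**

It should produce a separate villus sample from every well. First, classify pieces by the presence of a Peyer's patch, and assign like pieces from one rabbit to additive and control. Villi from patch-bearing pieces can be more responsive, so an uneven allocation could distort the effect.

After incubation, place the plate on ice and gently rinse each piece in cold PBS. Using a wide-bore tip, gather the medium, that rinse and a well rinse into one tube. Centrifuge at around 500 × g for five minutes at 4 °C, set aside the supernatant for protein work, and lyse the sediment without delay. Homogenize the piece separately.

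Within each fraction and patch class, find ΔCq = Cq(IL1B) − Cq(HPRT1), then fold change = 2^−(additive ΔCq − control ΔCq). Each rabbit counts once.

**Question 3. What must be checked before the result is trusted?**

The approach rests on sparse mouse evidence, and the spin is provisional. The trainee should verify microscopically that rabbit sediment contains villi, centrifuging longer if any remain afloat. She should compare its RNA quantity and integrity between groups, because the additive might influence detachment or viability. Every fraction needs testing, as the responding site varies with the stimulus. If none responds, she should examine shorter incubations and confirm the preparation's activity.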